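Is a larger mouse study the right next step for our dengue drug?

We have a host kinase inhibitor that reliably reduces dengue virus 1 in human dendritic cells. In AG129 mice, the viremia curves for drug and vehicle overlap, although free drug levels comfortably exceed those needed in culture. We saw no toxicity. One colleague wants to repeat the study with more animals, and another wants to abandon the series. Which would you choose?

Test the inhibitor in macrophages grown from AG129 and wild-type bone marrow before doing either. Your dendritic cells can respond to interferon, whereas your mice lack the receptors for types I and II. If the drug needs that signaling, a larger study will simply reproduce the false negative. This is possible even if your kinase has no recognized link to interferon.

Run both strains together with vehicle controls and noncytotoxic doses, reading out viral RNA and plaque titers. Make sure dengue grows well enough in the wild-type cultures to show suppression. Express each strain's response as log10(vehicle titer / treated titer), then test the genotype-by-treatment interaction.

Should the drug work in both, your colleague has a better argument for stopping. Should it work in neither, its activity may depend on cell type. Should it work in wild-type cells alone, your mouse study has not settled the question. In that case, follow up with receptor-blocking antibodies, because strain background is another explanation and interferon dependence is not well established for such drugs.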